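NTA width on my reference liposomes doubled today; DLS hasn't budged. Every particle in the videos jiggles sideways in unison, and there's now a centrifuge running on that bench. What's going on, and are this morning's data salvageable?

The centrifuge is almost certainly shaking the NTA. Brownian motion is independent for each particle, so movement in unison means vibration, which the software reads as extra diffusion, distorting the width and biasing sizes low. DLS is largely insensitive to that shared motion. Stop the centrifuge and rerun the reference with the same settings. If the jiggle persists, check for fans, pumps or taut tubing.

This morning's data may be salvageable if you kept the videos or tracks. Built-in drift correction may only handle steady flow, so calculate the average displacement of all particles between each pair of frames, subtract it from every step, and refit the sizes. The drift functions in Python's trackpy will do this with smoothing off. You'll want about 20 or more particles per frame.

Try it on the reference first, and trust the corrected samples only if its usual size and width return. If particles are smeared or tracks keep breaking, remeasure, though the concentrations should still be roughly right. Move the centrifuge to another bench before the next session.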